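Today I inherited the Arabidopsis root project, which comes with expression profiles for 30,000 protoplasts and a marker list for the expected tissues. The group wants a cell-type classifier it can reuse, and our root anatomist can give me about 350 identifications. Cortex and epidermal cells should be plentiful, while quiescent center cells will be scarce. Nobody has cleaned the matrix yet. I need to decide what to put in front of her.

My first worry is that doublets will confuse the model and eat her time. I could dodge them by requesting cells near the 75th percentile of uncertainty, but that is no safe middle course. Even on clean data, it tends to lose to random sampling, whereas taking the most uncertain cells tends to win. Perhaps the band sacrifices broad coverage without ever reaching rare types and difficult boundaries, though that explanation hasn't been tested.

So I will remove doublets first and then go straight for the top of the ranking. The cleaning matters, since I can't assume this ordering holds with heavy contamination or shaky labels.

I need about 20 cells to start. A random handful would probably miss scarce tissues, so I'll rotate through the expected types, taking the unused cell with the highest average marker expression for each.

Once she has named those, I'll train a random forest on roughly 20 principal components, as forests generally pick better examples than logistic regression. Each unlabeled cell gets an entropy, H = −Σ p log₂ p, where p runs over its predicted type probabilities. She labels the highest ten, I retrain, and we keep going to 350. Anything that looks like two protoplasts stuck together gets thrown out individually, without lowering my aim.

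I'll keep a running count by type. If quiescent center cells are absent from training and resemble their neighbors, the model could mislabel them confidently and never request one.

I don't know how large the gain will be in roots. On an annotated root atlas, I can run about ten train-test splits against random selection, matching budgets and comparing held-out balanced accuracy. Should anyone prefer the 95th percentile, it must pass that test first. I won't count on padding the training set with confident predictions, since that can help near 100 labels but fades by about 500.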